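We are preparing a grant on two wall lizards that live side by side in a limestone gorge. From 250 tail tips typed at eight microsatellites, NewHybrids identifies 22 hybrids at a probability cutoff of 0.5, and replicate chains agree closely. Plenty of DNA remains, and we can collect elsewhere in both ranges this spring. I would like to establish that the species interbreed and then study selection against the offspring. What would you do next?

Make the existence of those hybrids your first aim. Eight loci can yield false calls in something like 10% of pure lizards, because unrelated alleles often have the same length. Fully isolated species could give your result, and replicate chains would simply repeat the mistake.

This spring, collect pure populations of each species near the gorge and far from it. Build simulated parentals, F1s, F2s and backcrosses from them, and classify these exactly as before. Multiply the parental misclassification rate by 250 and put an interval around it. This comparison matters most: if the interval includes 22, your count is no evidence of interbreeding. The 10% guide is thinly supported, and a stricter cutoff may help, so simulate that too.

Then track each candidate through Structure at K = 2, runs with and without references, and partial datasets. Distrust unstable assignments, but remember that Structure can miss real crosses.

Budget for thousands of SNPs on candidates and references. Intermediate genomes would justify the selection study. Finding no admixture in shared habitat would instead support strong isolation.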